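When heated nematodes lack large stress granules in the gonad core, it is easy to conclude that the heat shock was too mild. Yet rearing at 24°C instead of 20°C nearly abolishes those granules, possibly through acclimation. How an organism was kept can govern its response to a perfectly good test.

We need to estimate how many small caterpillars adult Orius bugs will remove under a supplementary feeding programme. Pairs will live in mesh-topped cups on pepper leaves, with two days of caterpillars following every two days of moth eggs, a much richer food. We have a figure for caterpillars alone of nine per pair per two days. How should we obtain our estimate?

That figure belongs to one husbandry regime, and the state induced by another will persist into the test. Diet here corresponds to the worms' rearing temperature, and borrowing the rate of underfed bugs would exaggerate pest removal. Since supplementation is our subject, we must reproduce that history.

Egg-fed Orius largely waits out the gaps, probably on reserves, eating about a third as many caterpillars even without other prey.

1. Provisionally expect three per caterpillar period, or roughly 15% of exclusive feeding overall.
2. Pilot alternation beside caterpillars alone for several cycles, starting half the alternating pairs on each food.
3. Offer equal surpluses and count survivors at every change.
4. Subtract losses in predator-free cups, and use the corrected alternating rate.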